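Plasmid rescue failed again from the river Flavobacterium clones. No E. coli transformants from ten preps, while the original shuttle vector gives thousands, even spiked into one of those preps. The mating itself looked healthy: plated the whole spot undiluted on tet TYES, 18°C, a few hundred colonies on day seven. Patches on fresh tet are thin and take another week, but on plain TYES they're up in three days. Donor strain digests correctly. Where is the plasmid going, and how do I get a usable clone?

The plasmid probably isn't going anywhere, because these clones most likely never had it. A few hundred colonies on day seven is no evidence of transfer: on tet TYES, F. psychrophilum can give that many with no plasmid at all, and your isolate may too. Thin, week-long growth on tet against three days without it also suggests breakthrough, perhaps helped by a dense inoculum and decaying antibiotic. Your spike shows that the prep doesn't inhibit transformation, and the digest shows that the donor's plasmid is intact.

Pause the rescues. Take a few clones through single colonies on plain TYES and on tet, then PCR for the marker and backbone, with 16S as a template control. Compare them with the untouched parent on fresh tet, and plate a mating with the plasmid-free donor undiluted for seven days.

- If PCR is negative and the parent gives similar growth, it's background. This is much the likeliest result.
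- If only tet-grown cells are positive, and donor carryover is excluded, the plasmid is unstable or the marker is weak. Change the replicon or marker.
- If clones stay positive after growth without selection, consider integration or very low copy number. Sequencing one clone will distinguish them.

For a usable clone, I'd switch to gentamicin, replacing the tetQ coding sequence with aac(6′)-aph(2″) and keeping its expression signals. In F. psychrophilum, 10 µg/ml gives clean selection and colonies in three to five days. Check your parent's sensitivity first, since many Flavobacterium strains are naturally resistant. Resuspend and wash the spot, plate tenfold and hundredfold dilutions too, and pick while the plasmid-free control is still blank. Keep only colonies that restreak at close to normal speed and remain PCR-positive after two purifications, then rescue from those.

If gentamicin doesn't suit, move to ermF with erythromycin on a pCP1-derived vector such as pCP11. Staying with tet requires something like tetQ, because standard E. coli tet genes generally don't work. Measure the parent's MIC at 18°C and your plating density, then select at two to four times that on fresh plates kept dark, provided the control stays blank throughout.

If clean plates yield nothing, test the donor with F. johnsoniae, using a selection that works for it. Success there points to restriction or replicon incompatibility in your isolate.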